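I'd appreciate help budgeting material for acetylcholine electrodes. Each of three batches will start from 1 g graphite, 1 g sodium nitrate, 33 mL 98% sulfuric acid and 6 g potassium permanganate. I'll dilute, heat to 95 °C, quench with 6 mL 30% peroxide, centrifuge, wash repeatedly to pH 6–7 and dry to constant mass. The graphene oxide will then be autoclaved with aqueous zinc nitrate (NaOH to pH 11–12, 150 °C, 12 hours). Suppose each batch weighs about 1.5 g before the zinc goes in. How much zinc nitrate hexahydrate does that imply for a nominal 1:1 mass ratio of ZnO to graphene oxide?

The calculation rests on the 1.5 g being graphene oxide, and that is a reasonable yield from 1 g of graphite because oxidation adds considerable oxygen. Could leftover manganese, nitrate or sulfate account for much of it? The peroxide reduces permanganate and manganese dioxide to soluble Mn²⁺, and repeated washing to pH 6–7 removes that along with the acid and salts. Trace metal and some bound sulfur may remain, roughly a few percent of the mass at most, which is too little to matter for a nominal ratio.

Each batch therefore needs 1.5 g of ZnO. At 81.38 g/mol, that is 18.4 mmol. One mole of zinc nitrate hexahydrate (297.49 g/mol) gives one mole of ZnO, so you need 3.66 g of salt per gram of oxide, assuming complete conversion as a nominal ratio does.

Budget about 5.5 g of zinc nitrate hexahydrate per batch, or 16.5 g for all three.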